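A culture with abundant fuel may still lack a supporting nutrient, and the effects are easily mistaken for properties of the strain.

Under oxygen limitation, Corynebacterium glutamicum without lactate dehydrogenase grows badly in urea-free medium, although it can be the better producer. Urea restores its growth. One possible reason is that the mutant makes little acid, and so receives little of the ammonia used to correct pH.

Oomycetes, which form mold-like mats on still broth, can use up most free amino acids while continuing to spread and gain weight. Species react differently to this depletion, so an apparent difference in their normal metabolism may really be a difference in their response to hunger.

In each case a reassuring indicator, steady pH or rising mass, substitutes for measuring nutrition.

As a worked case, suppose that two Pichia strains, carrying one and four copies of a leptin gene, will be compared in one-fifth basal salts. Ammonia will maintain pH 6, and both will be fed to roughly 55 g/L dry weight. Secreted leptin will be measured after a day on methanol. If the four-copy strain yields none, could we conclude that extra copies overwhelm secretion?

Here too, sufficiency is assumed. As with the bacterium, nitrogen delivery follows acid: diluting the phosphoric acid lowers initial ammonium from about 350 to 70 mM. As with the mats, growth is no assurance, and the strains may respond differently to shortage. The better producer could be discarded.

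The particular danger in Pichia is sudden proteolysis, which can remove all the product before a daily sample. Protease release by nitrogen-starved cells is plausible but unproven. Give both strains 5 to 6 g/L ammonium chloride before adjusting the pH. Follow ammonium and reducing gels every few hours from the glycerol feed, and compare intact leptin only while ammonium is ample in both.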